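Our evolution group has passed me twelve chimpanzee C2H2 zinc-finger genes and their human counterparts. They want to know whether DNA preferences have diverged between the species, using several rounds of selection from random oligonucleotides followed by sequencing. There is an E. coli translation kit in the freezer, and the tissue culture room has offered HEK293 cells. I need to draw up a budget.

A comparison needs motifs from both members of a pair, so a poor success rate hurts me twice. The freezer kit would probably deliver for only a tenth of these proteins, and HEK293 lysate for perhaps a sixth. Wheat germ extract should get me nearer half, so the money goes there.

All twenty-four inserts will get the same N-terminal eGFP in an SP6 wheat germ vector. At 5 µL of coupled expression reaction per selection per cycle, duplicates over three cycles come to 720 µL before controls. I will immobilize the proteins with anti-GFP on protein G beads, wash out the template, and select with zinc present, keeping each pair in one batch.

I must not report an empty selection as evolutionary loss of binding just because the protein glowed and ran at the right size. Failed preparations commonly do both. Only reproducible enrichment counts, and blanks get another chance in lysate.

My expected yields are rough and borrowed from human proteins. Running a few matched constructs from each source together will test them.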